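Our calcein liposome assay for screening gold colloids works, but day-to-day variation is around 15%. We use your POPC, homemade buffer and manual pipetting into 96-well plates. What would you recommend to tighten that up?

I'd start by normalising every plate to its own controls and fixing the lipid concentration, since leakage depends on the ratio of gold to lipid. Run at least four buffer blanks and four wells lysed with 0.1% Triton, plus a reference gold dose series. Measure lipid after removing free calcein, because column recovery varies, and dilute to the same value each day, say 25 µM. Use a Stewart or enzymatic choline assay if your buffer contains phosphate.

Next, standardise the vesicles and buffer. Extrude 21 times through 100 nm, check the size by DLS, store dark at 4 °C and use within about a week. Make one large batch of filtered buffer, set its pH at the assay temperature, and match its osmolality to the calcein solution within about 10 mOsm/kg, as osmotic stress changes leakiness.

Keep the final NaCl concentration the same in every well too, since citrate-stabilised gold can make POPC leak in saline yet barely at all in low salt. Buffer blanks won't show this, so before attributing leakage to the gold alone, repeat once with osmotically matched sucrose replacing the NaCl.

Dilute the gold freshly and keep its time in saline constant, because salt can aggregate it. A broadened or red-shifted plasmon peak is a quick warning. Gold can also absorb and quench calcein fluorescence, so finish by lysing every well and use that as its own 100% value.

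For pipetting, use a multichannel with reverse pipetting, keep additions at 20 µL or more, and fix the interval from addition to reading. Use one type of black, low-binding plate, fill the outer wells with buffer, and equilibrate everything at the reader temperature.

To see what matters most, run the same plate layout on three days with one vesicle batch, adding a second batch on the last day. Scatter above about 5% within a plate points to pipetting or mixing, shifts between days to temperature, timing or ageing stocks, and a gap between batches to vesicle preparation. Include melittin as a control: if it holds steady while the gold drifts, look at the colloid. Under 10% is a reasonable target, and if drift persists, report results relative to the reference gold.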